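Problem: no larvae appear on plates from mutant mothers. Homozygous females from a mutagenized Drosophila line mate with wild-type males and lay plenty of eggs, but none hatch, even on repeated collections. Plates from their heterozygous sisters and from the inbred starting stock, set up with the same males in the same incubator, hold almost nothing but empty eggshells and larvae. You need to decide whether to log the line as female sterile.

Most people would first count unhatched eggs after 48 hours at 25°C and compare genotypes directly, and that is correct here. Such counts mislead when the starting stock itself hatches poorly, because the size of a partial deficit then depends on the control chosen. That calls for staging embryos and analyzing them with and without the background arrests. Your controls both hatch well, and the mutant failure is complete. Log the line as female sterile, keep it balanced, and confirm the responsible gene with an independent allele or a rescue construct.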